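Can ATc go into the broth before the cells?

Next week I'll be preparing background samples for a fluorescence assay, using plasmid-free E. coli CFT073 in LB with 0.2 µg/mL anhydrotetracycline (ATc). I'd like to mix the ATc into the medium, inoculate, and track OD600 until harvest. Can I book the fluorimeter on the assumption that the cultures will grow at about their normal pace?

Yes. The time to worry about early ATc is when CFT073 in LB carries pASK-IBA3plus or pASK-IBA5plus. Those cells are slowed by your dose at inoculation even if the plasmid has no insert, which is why tests of a protein's effect on growth use induction at OD600 0.5 and an empty vector treated identically.

Your cells have no plasmid, and 0.2 µg/mL does not significantly alter their growth. There is no reason to delay it. Mix it into the broth and book your usual slot.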